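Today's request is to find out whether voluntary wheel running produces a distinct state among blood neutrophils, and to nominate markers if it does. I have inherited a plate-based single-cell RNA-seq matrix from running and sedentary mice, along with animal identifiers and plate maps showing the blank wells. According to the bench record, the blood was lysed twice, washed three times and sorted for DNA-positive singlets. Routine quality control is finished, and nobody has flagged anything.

What else could pass for a new state? A DNA gate tells me that a nucleus arrived, but says nothing about a red cell travelling with it. Neutrophils have little RNA, so a reticulocyte's globin could loom large. Despite the careful preparation, I should allow for haemoglobin in roughly four passing wells out of ten. That would be enough to form a convincing false cluster, so it belongs in my model from the start.

First, I need a number for each well. I will use the average of log(counts per million + 1) across Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, with globin counts over total counts stored beside it.

Second, I will inspect histograms of the average and its component genes. If the genes climb together into separate peaks above a near-zero group, co-sorting is plausible. If everything has a similar background, blanks included, I will suspect ambient RNA.

Third, I will label tiers using the low points of my histogram. Borrowed thresholds would not match my depth or scaling. Should the distribution lack clear breaks, the score stays continuous. I must not read the labels as numbers of red cells, since maturity could also explain them.

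Fourth, I will hold on to wells with clear neutrophil markers and enough counts outside globin. Throwing out every positive might cost me the very population I am seeking.

Fifth, and most important, each marker test and each comparison of runners with controls gets tier as a covariate, with animals as the replicates. Merely deleting four genes would not restore the reads they consumed.

Sixth, I will break the tiers down by animal, plate and activity group, and colour the clusters by tier. A credible running state should still appear among globin-free cells.

My expected rate is only loosely supported, and I do not know how much adjustment will help. I will record the actual rate and compare the markers with and without it.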